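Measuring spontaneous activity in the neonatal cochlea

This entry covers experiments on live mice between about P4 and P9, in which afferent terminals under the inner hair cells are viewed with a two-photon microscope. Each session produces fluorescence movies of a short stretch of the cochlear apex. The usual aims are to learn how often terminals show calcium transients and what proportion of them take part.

1. **Breed the indicator in.** Use Snap25-GCaMP6s or Cre-dependent GCaMP6f driven by NeuroD1-Cre. This choice matters most. Injecting AAV9-syn-jGCaMP8f at P1–P2 looks like an upgrade, but can cost about nine in ten detectable events, apparently because faint terminals give too few photons. Neither maximal titre nor positive immunostaining guarantees sufficient brightness.
2. **Limit virus to stark contrasts.** Loss of all activity can be tested between identically injected groups, although their rates are minimum estimates.
3. **Preserve the duct membranes when removing apical bone.** Damage expands and lengthens the supporting-cell waves that synchronise hair cells.
4. **Acquire at least five minutes per field, on both sides of the cells.** Pillar terminals are more active than modiolar ones, so sampling one side biases rates.
5. **Repair motion.** Substitute frames that breathing defocuses, correct sideways drift, and bridge the affected trace segments by interpolation. Deleting frames would distort timing.
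6. **Outline terminals on the average image.** A top-hat filter removes background, and Voronoi-Otsu labelling separates objects. Link each to the closest hair cell, using correlated traces to break ties.
7. **Detect events in ΔF/F0 = (F − F0)/F0, where F0 is the baseline.** To reject noise, require a height above two standard deviations of the trace and a half-maximum width above 200 ms.
8. **Express counts per minute.** When pooling a hair cell's terminals, merge peaks within one second to avoid counting shared events twice. State duration with the fraction of visible terminals active, because longer movies catch more.
9. **Audit sensitivity.** Roughly four terminals per cell per plane and one to two pooled transients a minute are typical. For much lower rates, plot rate against brightness and noise before invoking biology.
10. **Qualify conclusions.** The expression explanation rests on thin evidence, so other vectors or longer expression deserve testing against a transgenic. Transgenics can also overlook events, and transients do not equal spikes.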